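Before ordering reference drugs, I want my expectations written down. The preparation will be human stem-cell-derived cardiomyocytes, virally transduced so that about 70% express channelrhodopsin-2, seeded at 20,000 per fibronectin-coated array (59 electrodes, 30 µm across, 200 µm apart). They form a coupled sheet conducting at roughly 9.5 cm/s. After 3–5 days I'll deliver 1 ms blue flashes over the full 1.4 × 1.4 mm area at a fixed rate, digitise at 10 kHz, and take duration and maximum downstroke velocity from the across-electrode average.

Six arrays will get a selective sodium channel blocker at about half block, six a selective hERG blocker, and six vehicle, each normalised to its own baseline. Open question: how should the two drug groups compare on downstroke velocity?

Averaging preserves a fast downstroke only if the electrodes fire nearly together. The 30% of cells lacking channelrhodopsin depend on their neighbours, and sodium block would lengthen that delay, so baseline normalisation would not fully cancel the smearing. With 70% expressing, however, most such cells touch a directly excited one. At 9.5 cm/s, crossing roughly 20 to 50 µm takes 0.2 to 0.5 ms, compared with about 15 ms across the array. Serious smearing would require untransduced patches hundreds of micrometres wide, which is unlikely. Any extra dispersion under sodium block would also reinforce the true reduction in slope.

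A hERG blocker could reduce sodium channel availability indirectly, by depolarising these immature cells or shortening diastole. To rival half block, that would have to inactivate about half the available channels, which is unlikely at moderate doses and a rate allowing full repolarisation.

Downstroke velocity should therefore fall clearly with the sodium blocker, roughly by tens of percent and not necessarily by exactly half. With the hERG blocker it should stay close to baseline and vehicle, perhaps dipping slightly, while field potential duration lengthens.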